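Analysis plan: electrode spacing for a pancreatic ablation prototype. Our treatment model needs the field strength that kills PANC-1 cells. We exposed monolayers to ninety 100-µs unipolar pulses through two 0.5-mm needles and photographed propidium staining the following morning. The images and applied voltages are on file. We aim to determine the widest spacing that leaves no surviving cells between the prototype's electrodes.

Spacing calculations will await repeat exposures. These trains can coat a thin cathode with insulating bubbles, altering the field unpredictably at both needles. Overnight detachment and repopulation can also shrink lesions, inflating the threshold and making the predicted spacing too narrow.

We will pair a 1.2-mm cathode with a 0.5-mm anode, 2.2 mm apart between centers, in medium containing 25 mM HEPES. Propidium staining will follow at 2–4 hours.

We will measure the border distance r from the anode center, perpendicular to the line joining the electrodes. The threshold will be V × e(r), where V is the applied voltage and e(r) is the field per volt, simulated for the actual geometry 5 µm above the bottom.

Because the bubble remedy rests on qualitative observations and results vary between laboratories, we will watch for gas, stain separate wells at times up to 24 hours, and require agreement at two voltages. A thermochromic sheet will check heating. The resulting spacing will apply only to this pulse protocol and remain provisional until validated in tissue.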